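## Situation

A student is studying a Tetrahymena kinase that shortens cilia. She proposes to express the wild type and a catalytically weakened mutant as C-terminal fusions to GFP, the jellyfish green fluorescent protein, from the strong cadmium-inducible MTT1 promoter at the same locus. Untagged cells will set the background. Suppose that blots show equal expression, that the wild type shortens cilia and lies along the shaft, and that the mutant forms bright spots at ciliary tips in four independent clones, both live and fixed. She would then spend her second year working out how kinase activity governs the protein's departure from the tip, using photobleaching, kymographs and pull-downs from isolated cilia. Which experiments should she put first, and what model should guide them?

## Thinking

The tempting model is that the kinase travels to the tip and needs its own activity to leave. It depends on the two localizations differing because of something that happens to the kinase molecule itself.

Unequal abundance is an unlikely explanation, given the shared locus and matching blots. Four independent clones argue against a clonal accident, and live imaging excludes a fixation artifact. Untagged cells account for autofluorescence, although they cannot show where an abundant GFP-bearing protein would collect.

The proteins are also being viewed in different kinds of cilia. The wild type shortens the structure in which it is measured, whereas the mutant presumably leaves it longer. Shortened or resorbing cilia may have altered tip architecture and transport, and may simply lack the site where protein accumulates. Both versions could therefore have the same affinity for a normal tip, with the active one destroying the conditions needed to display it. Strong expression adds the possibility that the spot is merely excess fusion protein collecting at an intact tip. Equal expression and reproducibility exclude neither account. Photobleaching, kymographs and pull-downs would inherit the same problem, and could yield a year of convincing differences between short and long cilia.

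Matching the cilia would still leave a question open, however: would the mutant collect there without GFP attached? Many GFP variants self-associate weakly, and weak association matters most where a protein is concentrated, as it could be at a narrow tip under a strong promoter. The wild type carries the same tag, but by altering the cilium it may never reach that local concentration. Blots measure only the whole cell. Tag and mutation together could thus make a spot that neither makes alone, in every clone, live or fixed. Free GFP might not be delivered to the tip as the kinase is, so its failure to form spots would not clear the fusion.

The first experiment should therefore rebuild both kinases with an unrelated monomeric tag, such as mCherry, keeping the promoter, locus and linker unchanged. She should confirm that the retagged wild type still shortens cilia, then compare background-subtracted tip-to-shaft ratios for all four constructs at similar expression. Using cilia of overlapping lengths addresses the difference in architecture.

The working model should be only that activity shortens cilia. A tag artifact is a real risk, though unproven. If the mutant's enrichment survives the swap, photobleaching should come next. If it disappears, the spots are probably tag-dependent and should stay out of her model.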